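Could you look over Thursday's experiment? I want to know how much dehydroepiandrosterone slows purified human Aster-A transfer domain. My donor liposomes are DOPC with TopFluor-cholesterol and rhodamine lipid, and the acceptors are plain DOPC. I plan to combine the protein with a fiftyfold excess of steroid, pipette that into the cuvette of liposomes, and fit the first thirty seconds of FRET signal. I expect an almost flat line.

A flat start would mislead you. Aster-A premixed with this steroid stalls, for longer at higher doses, and then accelerates sharply, so thirty seconds overstates the lasting effect.

Put the steroid in the cuvette with both liposome populations, wait two minutes, and start with protein. That almost eliminates the stall. Collect ten minutes or more and check the entire curve. Once you see no delay, subtract the matching protein-free slope from each initial slope to get v, and report 1 − v(steroid)/v(vehicle). Use this order on Thursday, expecting only partial inhibition.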